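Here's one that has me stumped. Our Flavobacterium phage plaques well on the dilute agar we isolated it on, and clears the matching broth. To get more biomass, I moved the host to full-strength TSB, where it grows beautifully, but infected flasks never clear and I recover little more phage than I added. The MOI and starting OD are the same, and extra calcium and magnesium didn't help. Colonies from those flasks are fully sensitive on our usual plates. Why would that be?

Most likely the host is temporarily protected by growing in TSB. Sensitive colonies argue against resistant mutants or stable lysogens. I'd consider these causes, in order:

1. The receptor is repressed or masked, so genetically sensitive cells escape infection. Rich medium can change Flavobacterium surface polysaccharides and reduce gliding, whose machinery many of these phages need. If so, growing both starter and culture in weaker medium should restore infection. This doesn't hold for every phage and host, so check it with the binding test below.
2. TSB itself hinders binding, perhaps through its 5 g/L NaCl, or its phosphate precipitating your added calcium. Use a version without either salt.
3. Phage binds, but replicates poorly as the denser culture runs short of oxygen. Infect earlier and fill flasks only a tenth full.

To separate them, grow cells in each medium to the OD at which you infect, since receptor levels can also change with growth phase. Wash them and resuspend each batch in both media at equal density. Add phage at an MOI of 0.01 and titre the supernatants after 15 minutes on your usual dilute agar, alongside cell-free controls. Poor binding that follows the growth medium indicates the first cause, while poor binding that follows the assay medium indicates the second. Normal binding throughout suggests the third.

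For production, try your original broth at two and four times its nutrient strength, and choose by titre. Failing that, grow cells in the dilute broth and concentrate them fivefold into fresh dilute broth before infecting, or simply make more dilute lysate and PEG-precipitate it.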